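A weak signal from one end of the protein versican might suggest that a diseased aorta contains little of it. But if the extract was purified by charge, that step favoured molecules with charged sugar chains, and clipped ends lacking them left in earlier fractions. Any purification can sort the very thing being counted.

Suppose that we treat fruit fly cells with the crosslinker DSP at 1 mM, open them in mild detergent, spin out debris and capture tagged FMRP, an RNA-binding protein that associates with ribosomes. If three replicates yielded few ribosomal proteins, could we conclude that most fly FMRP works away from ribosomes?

The claim covers everything in the cell, yet a spin keeps only what is small enough to stay suspended. As charge selects among versican molecules, size could select among FMRP molecules, leaving the unattached ones overrepresented. We could not draw that conclusion. Nor can we simply switch fractions, because capture needs soluble material.

In human cells, 0.5–1 mM DSP sends most of an FMRP fragment into the pellet, probably by tying it into networks, while 1–10 µM keeps it soluble. For flies this is a suspicion, which blotting matched shares of pellet and supernatant would settle. Start near 10 µM for 30 minutes at room temperature, and test 0.5–100 µM alongside untreated cells, since a few halvings of the standard dose could miss the window.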